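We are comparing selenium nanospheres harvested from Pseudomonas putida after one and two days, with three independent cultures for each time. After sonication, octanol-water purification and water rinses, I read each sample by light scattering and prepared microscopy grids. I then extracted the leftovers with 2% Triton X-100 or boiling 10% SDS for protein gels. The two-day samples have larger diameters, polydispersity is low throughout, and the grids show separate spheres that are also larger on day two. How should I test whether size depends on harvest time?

An ordinary comparison of your diameters will do. Detergents complicate sizing when they reach naturally capped particles before the measurement. In that case, Triton can produce more aggregation than boiling SDS despite taking away less of the lipid-rich cap, and SDS may or may not increase diameter. The evidence from different groups is mixed, so if you ever size the extracted leftovers, check their composition and aggregation separately against untreated material.

You took your readings and made your grids before adding either detergent, so neither could have caused the difference.

Average any repeat readings to give one diameter per culture. Plot the three values for each harvest time, and compare the groups with Welch's t-test, since the cultures are independent. Report the difference in means with its 95% confidence interval, along with polydispersity and representative images. The narrow distributions and visibly larger single spheres support the straightforward reading that your later harvest contains bigger particles. You need no additional detergent controls for this question.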